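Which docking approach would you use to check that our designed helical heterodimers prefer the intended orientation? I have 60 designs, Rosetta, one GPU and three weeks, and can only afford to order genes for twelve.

I'd use global RosettaDock on a shortlist chosen with AlphaFold-Multimer. Local docking alone can't answer this, because it never visits the flipped orientation.

Spend the first few days running all 60 through ColabFold in single-sequence mode, with five models each and no templates. Include both homodimers, since self-association is a common failure. Keep about 25 where most models are within 2 Å of the design, ideally with ipTM above 0.7 and interchain PAE below 10 Å.

Then prepack and dock each from about 10,000 starts with both partners randomised. This needs CPUs, so time one design first. Add a few hundred local runs each from the intended pose, the reversed pose and versions shifted by a heptad. Relax the best of each identically, including the design, whose optimised side chains otherwise give it an unfair advantage. Plot interface score against RMSD and look for a funnel below 2 Å, with the best alternative several Rosetta units worse. Random starts can miss deeper wrong funnels, so with CPUs to spare, challenge fairly rigid finalists using replica-exchange docking in RosettaScripts, followed by the same refinement.

If CPUs are scarce, keep just the targeted local comparisons. If each partner is a single helix, favour building parallel and antiparallel coiled coils parametrically, since rigid docking misses their backbone adjustment.

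Order twelve on which both methods agree, spread across backbones, with weak predicted homodimers and few buried unsatisfied polar groups. Plan terminal cysteine variants too, so disulfide formation can test orientation experimentally.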